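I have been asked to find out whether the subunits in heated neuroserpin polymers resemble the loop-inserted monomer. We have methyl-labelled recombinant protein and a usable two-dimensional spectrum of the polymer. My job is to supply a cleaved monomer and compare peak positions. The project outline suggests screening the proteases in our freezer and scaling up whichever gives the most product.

Yield is the wrong criterion, because the cut sets the length of the strand entering sheet A. In antitrypsin, Glu-C cuts efficiently at P5–P4 but leaves that strand four residues short. Nearby methyls shift by up to roughly 0.3 ppm, and the polymer gets blamed. Chymotrypsin avoids this by cutting at P1–P1′, although much protein is trapped as complex.

I therefore need a P1–P1′ cut here too, with an enzyme suited to neuroserpin's own loop. Its target, tissue plasminogen activator, is my first candidate. I will try a small digest, verify the site by mass spectrometry, and purify free cleaved protein away from intact monomer and any complex, accepting poor recovery if necessary.

Then I will match buffer and temperature to the polymer sample and map Δδ = √[ΔδH² + (ΔδC/4)²] onto the structure.

I am extrapolating from antitrypsin, so I cannot assume the same shift sizes. If another enzyme cuts a few residues earlier, I can check with both products. Differences seen only against the shorter one would point to strand length.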